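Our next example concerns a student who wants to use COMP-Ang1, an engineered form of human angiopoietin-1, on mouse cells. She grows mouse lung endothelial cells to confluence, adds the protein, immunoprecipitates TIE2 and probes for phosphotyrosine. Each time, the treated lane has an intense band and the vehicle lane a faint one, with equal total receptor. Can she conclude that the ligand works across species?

Look at how intense that band is. A blot gets us into trouble when a weak, poorly oligomerized ligand activates just a small pool of receptor at cell junctions, and lysis averages the response down toward baseline. Faced with a flat lane, we would stain the monolayer and measure phosphorylated over total TIE2 at those junctions. Her response, however, is obvious even after averaging, so there is no negative result to question. She should normalize the band to total TIE2, compare it with vehicle across her repeats, and report that the ligand activates the mouse receptor.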